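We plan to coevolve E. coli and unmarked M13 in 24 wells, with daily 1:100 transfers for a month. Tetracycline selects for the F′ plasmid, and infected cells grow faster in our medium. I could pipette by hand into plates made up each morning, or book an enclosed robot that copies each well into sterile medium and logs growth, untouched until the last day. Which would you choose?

The usual fear is losing the phage's receptor, but your tetracycline keeps the plasmid that encodes it. I'm more concerned that one partner in this experiment is expected to persist by inheritance, with nothing obliging a cell to keep it. When such an element is passed on imperfectly, descendants without it appear, and they can take over unless it keeps reaching new hosts.

That is probably what happens to M13, whose copy number and output fall as an infection ages, although host resistance may contribute. Your robot would carry forward only the descendants of old infections, and you could end up describing coevolution in bacteria that had spent weeks alone.

So pipette by hand, and use the access it gives you. With plain dilution, most populations can stop yielding M13 within twenty transfers, despite both the growth benefit and selection for F′. Adding about 1% uninfected ancestor at every transfer can maintain it. Grow a fresh overnight culture from frozen stock for each day, in the same medium, and dilute it 1:100. Combine 2 µl of that with 2 µl of the previous culture and 196 µl of medium, adjusting if the undiluted cultures differ in density. Supplement uninfected controls equally.

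Growth logs won't tell you whether this is working, because fast growth can outlast the phage. Every five passages and at the end, spot 2 µl of cell-free filtrate from every well on a 0.7% agar overlay seeded with the ancestor, and follow negative spots with PCR for phage genes.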